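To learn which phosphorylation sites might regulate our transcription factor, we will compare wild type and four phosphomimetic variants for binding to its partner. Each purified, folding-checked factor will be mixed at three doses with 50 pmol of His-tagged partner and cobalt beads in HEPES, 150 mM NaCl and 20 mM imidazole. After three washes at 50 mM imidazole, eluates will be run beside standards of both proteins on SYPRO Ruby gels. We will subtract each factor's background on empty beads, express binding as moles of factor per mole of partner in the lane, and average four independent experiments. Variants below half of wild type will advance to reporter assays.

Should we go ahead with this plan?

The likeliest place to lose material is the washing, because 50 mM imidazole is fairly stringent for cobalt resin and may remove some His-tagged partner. Before using the remaining partner as a loading control, we need to know whether the thing being tested can change it. Free and bound partner might not wash off equally. Many transcription factors dimerize, for example, and a complex carrying two tags could grip the resin more firmly. Strong binders would then raise both bands, and dividing one by the other would pull weak variants toward wild type. Nothing stated shows that this happens here, but with a fixed cutoff it could silently cost you a real regulatory site.

Include partner without any factor in every experiment, and compare its recovery with that at each dose of each variant. A rise with wild type that a variant fails to produce would disqualify the denominator.

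Go ahead with that addition, keeping beads, washes and loading constant, and score background-subtracted factor per mole of partner added. Advance variants below half of wild type at matched doses, reporting recovered partner alongside and treating the scores as semiquantitative.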